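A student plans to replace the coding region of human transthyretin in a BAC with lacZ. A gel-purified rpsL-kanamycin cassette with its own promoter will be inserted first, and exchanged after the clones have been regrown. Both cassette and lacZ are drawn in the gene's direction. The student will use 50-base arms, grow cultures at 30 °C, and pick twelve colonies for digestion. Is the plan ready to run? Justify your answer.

Model answer. The plan gives a temporary component the same orientation as the permanent one, although the two face different demands. The permanent component must work in the final experiment. The temporary one must form a construct that the cloning host can maintain, and its orientation can affect this even when its own expression needs nothing from the surrounding gene.

Here lacZ does need to follow transthyretin. The cassette does not, and at this locus a same-direction cassette gives no stable intermediate, while a reversed one can be recovered. The cause is unknown. Twelve colonies might seem ample from typical recombineering efficiencies, but the student should expect none to be usable, and picking more is unlikely to help.

The plan is therefore not ready, and the cassette should be reversed. Keep both homology arms and exchange the primers' 24-base cassette-binding segments, so that the cassette's promoter lies at the stop-codon end. Prescreen colonies in a 96-well plate by PCR across both junctions, then digest the positives. Retransform verified DNA into a fresh streptomycin-resistant host, and require the expected digest and streptomycin sensitivity after regrowth. Only then exchange the cassette for lacZ, which stays as drawn.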